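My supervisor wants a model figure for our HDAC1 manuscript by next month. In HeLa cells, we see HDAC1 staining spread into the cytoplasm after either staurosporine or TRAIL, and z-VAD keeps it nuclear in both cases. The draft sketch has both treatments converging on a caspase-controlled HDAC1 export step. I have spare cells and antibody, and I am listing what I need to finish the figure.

That converging arrow worries me. Since z-VAD suppresses apoptosis, it could keep HDAC1 inside simply by preserving the nucleus. Either treatment, or both, might be releasing soluble proteins wholesale.

What I need is HDAC2, a nuclear paralog of nearly the same size, stained under staurosporine and under TRAIL. Checking just one would leave the other arrow unsupported. I will keep the cells, staining method and sampling times matched, starting well before rupture.

For each protein, I will take background-corrected integrated intensities and compute cytoplasm/(cytoplasm + nucleus). Untreated replicates will show me the ordinary variation, and blots of endogenous protein in cell fractions will provide confirmation.

Wherever HDAC1 moves alone, I can claim selectivity relative to HDAC2 and test the pathway genetically. Wherever both move, the HDAC1-specific arrow comes out. These two share complexes and might be regulated together, so I will also stain an unrelated soluble nuclear protein. Even then, I would want an inert reporter before drawing a leaky nucleus. Until those slides exist, the legend can only describe localization and say that specificity is untested.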